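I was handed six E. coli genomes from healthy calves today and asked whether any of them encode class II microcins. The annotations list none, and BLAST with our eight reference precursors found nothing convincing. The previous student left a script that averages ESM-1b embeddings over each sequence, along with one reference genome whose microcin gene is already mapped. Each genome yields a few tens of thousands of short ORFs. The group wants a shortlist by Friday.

My biggest decision is how to measure distance. I would normally reach for cosine, but with short, divergent targets in this much background, it can bury a real microcin under all eight queries. An empty list would tell me very little. Discarding vector length may be the reason, although that is untested.

I will take six-frame ORFs of 30–150 residues, embed them and the full-length precursors, and sort upward by Manhattan distance, Σ|qᵢ − xᵢ|. Euclidean would also do. I must make sure the inherited script does not normalize, because Euclidean distance on unit vectors just reproduces the cosine order.

The evidence is narrow and other labs have had mixed results, so the reference genome goes first. Its microcin should reach the top five among all its ORFs, with self-matches excluded.

Then I will shortlist ORFs that come first or second for several queries and stand apart from the rest, checking for double-glycine leaders and nearby exporters. I will write "not detected" only if the control passes, and I will search separately for the exporter.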